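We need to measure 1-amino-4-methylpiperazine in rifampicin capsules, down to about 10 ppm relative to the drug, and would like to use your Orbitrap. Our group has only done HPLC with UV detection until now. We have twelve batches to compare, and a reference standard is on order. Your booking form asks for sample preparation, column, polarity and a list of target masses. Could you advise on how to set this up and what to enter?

I'd use HILIC with positive electrospray, as this small, polar base is barely retained on C18. The main difficulty is that rifampicin hydrolyses to release your analyte, especially in acid, so preparation can create false high results.

For sample preparation, enter "capsule contents at 5 mg/mL rifampicin in cold methanol, centrifuged, diluted fivefold with acetonitrile, injected promptly". Your 10 ppm then corresponds to 10 ng/mL. Use amber vials at 4 °C, and avoid acid, heat, acetone and aldehydes, the last two because they consume the analyte.

For the column, enter "amide HILIC, 100 × 2.1 mm". Start at 0.3 mL/min with 2 to 5 µL injections, running from 95 to 60% acetonitrile over eight minutes with 10 mM ammonium formate and 0.1% formic acid. Allow ten minutes to re-equilibrate. Rifampicin should elute early and can be diverted to waste. It must be well separated, since it may form interfering ions in the source.

For polarity and masses, enter positive, with 116.1182 for the protonated analyte and 823.4124 for rifampicin. Request targeted SIM at about 60,000 resolution with 5 ppm extraction, plus MS/MS for confirmation against your standard.

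Book one development day once the standard arrives, and another for the batches. Calibrate from 1 to 100 ng/mL, and prepare each batch in duplicate plus a 10 ppm spike to check recovery. Order a deuterated internal standard if available, or use standard addition if recovery is poor. On the first day, reinject one extract over several hours. If the result climbs, prepare each sample just before injection.

If the standard is unexpectedly weak at 116.1182, check a full scan for fragments and for 114.1026, since some N-amino compounds oxidise and appear two hydrogens lighter. If retention or sensitivity remains inadequate, derivatise with benzaldehyde and measure 204.1495 on C18, checking that the reaction doesn't release more analyte from the drug.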